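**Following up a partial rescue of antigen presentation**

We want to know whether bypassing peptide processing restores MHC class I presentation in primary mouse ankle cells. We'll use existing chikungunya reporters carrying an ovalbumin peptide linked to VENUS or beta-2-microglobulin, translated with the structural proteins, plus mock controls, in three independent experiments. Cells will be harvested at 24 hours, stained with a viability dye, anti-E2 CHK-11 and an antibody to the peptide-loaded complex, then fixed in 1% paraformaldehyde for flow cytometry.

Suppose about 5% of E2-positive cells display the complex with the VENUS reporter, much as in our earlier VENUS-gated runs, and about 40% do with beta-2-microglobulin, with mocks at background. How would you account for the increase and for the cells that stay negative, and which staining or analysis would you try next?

The roughly eightfold increase suggests that peptide supply or loading limits presentation. Peptide attached to VENUS needs processing and TAP transport, whereas peptide tethered to beta-2-microglobulin reaches the ER ready to assemble. It still needs host heavy chain, so the negative 60% may have too little H-2Kb following host shutoff, or too little reporter to cross the detection threshold.

Could gating on E2 select different cells from VENUS and create the increase? Both reporters are compared through the same E2 gate, both are translated with E2, and the VENUS reporter gives about 5% with either gate. Gating therefore cannot plausibly explain the jump to 40%.

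Next, stain for total surface H-2Kb, using parallel aliquots if the antibodies compete, and compare infected, bystander and mock cells across E2 intensity bins. Falling H-2Kb and complex in E2-bright cells would implicate limited class I supply. Negatives concentrated among E2-dim cells with normal H-2Kb would suggest insufficient antigen. Either way, the partial rescue stands: bypassing processing restores detectable presentation in a substantial fraction of infected cells.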